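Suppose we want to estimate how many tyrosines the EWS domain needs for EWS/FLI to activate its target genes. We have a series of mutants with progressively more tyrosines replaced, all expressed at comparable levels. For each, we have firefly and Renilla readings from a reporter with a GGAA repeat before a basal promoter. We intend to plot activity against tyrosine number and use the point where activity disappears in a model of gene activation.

Each firefly reading arises from transfection efficiency, basal promoter output and the induction that a protein achieves in that particular DNA context. Dividing by Renilla removes the first factor. Dividing by the empty-vector ratio removes the second, leaving fold induction F. Relative activity is then (F_mutant − 1)/(F_wild-type − 1).

Context would cancel from this ratio only if it scaled mutant and wild-type responses equally. It need not. A mutant can score near zero on an isolated repeat and near one on the native promoter, while partly activating endogenous targets. Your curve could therefore overestimate the tyrosines needed for any activity.

It follows that both contexts must be measured. Test the whole series on about 1.6 kb of native NR0B1 promoter and on the same repeat alone, with repeat-free versions of each. Set each inactive range from replicates of an EWS-domain deletion, and plot two curves without averaging.

Evidence for this discrepancy is narrow. Before modeling a threshold, test mutants on both sides of it by endogenous depletion, rescue and RNA sequencing.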